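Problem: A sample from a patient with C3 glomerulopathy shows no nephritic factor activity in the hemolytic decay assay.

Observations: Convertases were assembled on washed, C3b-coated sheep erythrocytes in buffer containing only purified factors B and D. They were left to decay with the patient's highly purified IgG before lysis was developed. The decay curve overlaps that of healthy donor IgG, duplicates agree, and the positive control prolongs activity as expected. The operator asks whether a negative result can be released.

Assessment: A functional negative can mislead when convertases form and decay in whole serum. Serum supplies properdin, and some nephritic factors stabilize the convertase only when properdin is absent or blocked. Here, assembly and decay took place with purified proteins and no properdin, so an antibody of that type already had the conditions it needs. A properdin inhibitor would have nothing to block during those steps.

Action: Follow the normal release procedure.

1. Confirm that starting lysis lies within the assay's working range and that the buffer blank is low.
2. Confirm that patient and control IgG were used at the specified concentration.
3. Calculate residual convertase activity as activity after decay divided by starting activity, and compare it with the laboratory's healthy donor range.
4. If it lies within that range, report that no C3bBb stabilization was detected, and state the assay conditions.

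Include the usual comment that this format does not exclude antibodies that require properdin. Continue the routine investigation of other causes, including factor H autoantibodies and complement gene variants.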